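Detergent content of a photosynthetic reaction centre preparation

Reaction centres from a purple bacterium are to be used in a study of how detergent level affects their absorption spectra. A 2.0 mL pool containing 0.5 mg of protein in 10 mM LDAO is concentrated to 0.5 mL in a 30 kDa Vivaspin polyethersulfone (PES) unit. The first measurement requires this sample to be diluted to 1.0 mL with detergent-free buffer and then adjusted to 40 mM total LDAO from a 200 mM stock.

Base the estimate on how this device treats LDAO at this starting concentration. Setting micelle mass against the nominal cutoff is no guide. Even the roughly 70 kDa micelles of DDM do not prevent dilute DDM from passing freely through 50 kDa PES, although it collects on 30 kDa PES and 50 kDa regenerated cellulose.

**Choose the factor.** The concentration factor, cf, runs from zero for free passage to one for complete retention. On 30 kDa PES, expect almost no accumulation of LDAO at around 0.5 mM, but a factor of roughly three-quarters at 10 mM. This choice matters most, since borrowing the dilute value would understate free detergent about threefold.

**Find the free detergent.** With n as the fold concentration,

final = initial × [1 + cf × (n − 1)].

Here that is 10 × (1 + 0.75 × 3), or about 33 mM. The 0.5 mL retentate holds about 16 µmol.

**Add the bound detergent.** Protein retains its own detergent on any of these membranes, usually less than two grams per gram. Assuming one gram per gram and 229 g/mol for LDAO adds about 2 µmol, making 18 µmol altogether.

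**Calculate the addition.** Use

stock volume = (target × mixture volume − amount present)/(stock − target).

The result is (40 × 1.0 − 18)/(200 − 40), or about 0.14 mL.

**Verify the estimate.** Available factors cover few products and few replicates. Spin protein-free 10 mM LDAO buffer under the same conditions, and assay the feed, retentate and filtrate, for example by proton NMR against 1 mM DSS. Compare integrals per proton and correct for dilution. Confirm that the amounts balance, then calculate cf = (final − initial)/[(n − 1) × initial]. Where protein or lipid is abundant, or the membrane fouls, retention may be higher and the sample itself should be assayed.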